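Does a mutant lose only the function it is known for?

Yeast Orc4-R267A is used to stop a replication-initiating complex from hydrolysing ATP. Under stringent conditions it also loses ATP-stimulated DNA binding, so experiments that rely on it make hydrolysis seem more important than it is.

Truncated, scarce DNMT1 is used to weaken the maintenance of DNA methylation. It probably recruits gene-silencing partners poorly as well, which would explain why drugs can then activate a gene that remains methylated. In both cases, the mutant's description omits a second defect.

**Exercise**

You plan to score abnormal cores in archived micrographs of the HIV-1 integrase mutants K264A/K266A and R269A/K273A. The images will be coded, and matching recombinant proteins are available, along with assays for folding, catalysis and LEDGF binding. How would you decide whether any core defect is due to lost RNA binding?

**Solution**

The attribution requires each mutant to have a single defect, yet one surface often serves several partners. RNA binding is the advertised loss, like hydrolysis or methylation above. The unadvertised one, known from experiment, is binding to the host protein INI1/SMARCB1. Ignoring it overstates the case for RNA.

Both double mutations reduce the two interactions similarly. Folding and catalysis do not report on this, and LEDGF binds elsewhere. Keep those controls, but also measure C-terminal domain binding to TAR RNA and INI1 residues 183–304, below saturation at about 100 mM NaCl. Normalise background-subtracted signals to wild type, and include W235F, which keeps both partners. Expect both double mutants to lose both, in which case report that the shared surface matters for maturation and leave the responsible partner unassigned.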